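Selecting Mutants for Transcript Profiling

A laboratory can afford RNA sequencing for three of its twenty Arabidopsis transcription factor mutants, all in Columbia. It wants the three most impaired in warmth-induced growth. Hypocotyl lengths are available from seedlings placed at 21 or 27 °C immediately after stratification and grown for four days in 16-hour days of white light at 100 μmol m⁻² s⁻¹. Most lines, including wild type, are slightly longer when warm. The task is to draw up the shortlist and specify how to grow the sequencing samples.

Establish a strong wild-type response before ranking any line, by choosing intensity, schedule and day length together. Without long nights, seedlings warmed from germination at 100 μmol m⁻² s⁻¹ lengthen by only about a fifth, because CRY1 masks their response. Ranking the existing data would mean dividing by a small, noisy wild-type value, and could commit the sequencing budget to the wrong lines.

1. Select a responsive regime. To retain the four-day schedule, lower the light to about 10, where wild type should more than double in length. To retain 100, grow all plates at 21 °C for four days and move half to 27 °C for another four, which can more than triple length relative to cool controls. Eight-hour days can also support a strong response in bright light over seven days from germination.

2. Pilot wild type and *cry1* at several intensities. In long days, a weak wild type beside a strongly responding *cry1* calls for less light or cool pre-growth. After either change, expect *cry1* to show a smaller percent response than wild type. This reversal is unexplained and rests on narrow evidence, and 10 is not a proven optimum, so let the pilot decide.

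3. Measure all twenty lines again, with at least 30 seedlings per group in each of three biological replicates. If using the transfer schedule, include *pif4*, which should barely respond, and *phyB*, which should keep about a third of the wild-type response.

4. From mean lengths, calculate 100 × (L27 − L21)/L21. Divide each mutant's value by the wild-type value.

5. Shortlist lines with consistently low ratios, inspecting absolute lengths because a tall cool baseline also depresses the percentage.

Grow the sequencing samples under the regime used for this ranking. A defect identified under one combination of light and schedule may be absent under another.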